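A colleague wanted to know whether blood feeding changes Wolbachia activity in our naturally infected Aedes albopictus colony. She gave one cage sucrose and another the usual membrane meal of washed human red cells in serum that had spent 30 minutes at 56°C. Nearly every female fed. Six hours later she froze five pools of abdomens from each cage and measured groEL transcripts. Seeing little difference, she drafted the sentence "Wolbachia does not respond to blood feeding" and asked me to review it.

The half hour at 56°C is the detail that matters. It disables complement and alters other components that could otherwise stay active in the midgut for hours. In this species, heating can erase the early rise in Wolbachia transcripts and shift hundreds of host genes. Good feeding and consistent pools cannot reveal a response to something the meal lacked.

For now, her sentence should read, "We detected no change six hours after a meal containing heat-inactivated serum." To make a claim about blood, she needs a matched unheated group.

1. Reconfirm that the colony carries Wolbachia.
2. Obtain serum that has never been heated and split each donor's supply. Heat half at 56°C for 30 minutes, and keep half fresh or promptly frozen.
3. Mix both portions 1:1 with the same washed red cells, and check complement by hemolysis assay. If she uses plasma, she should record the anticoagulant, since EDTA inhibits complement.
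4. Feed sugar, heated and unheated meals in parallel. Collect at least four pools of five abdomens per group at six hours, and preferably later too. Her existing variance can guide replication.
5. If sequencing, deplete ribosomal RNA, because poly(A) selection loses bacterial transcripts. Divide Wolbachia reads by host-mapped reads and multiply by one million.
6. Verify by RT-qPCR as 2^−ΔCt, where ΔCt is the groEL Ct minus that of a stable reference such as RP49. Add DNA qPCR to separate more bacteria from more transcription.
7. Report three contrasts with confidence intervals. Unheated versus sugar answers her question, unheated versus heated isolates heating, and heated versus sugar describes the processed meal.

The evidence for this effect is limited to one population and one time point, and complement is not a proven cause. Her own heated and unheated groups will show how much it matters here.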